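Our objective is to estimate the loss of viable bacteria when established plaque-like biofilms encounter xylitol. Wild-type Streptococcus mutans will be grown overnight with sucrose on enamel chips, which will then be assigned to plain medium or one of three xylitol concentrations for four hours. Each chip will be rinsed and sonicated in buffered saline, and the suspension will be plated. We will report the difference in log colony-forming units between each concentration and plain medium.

Sonication time will be set by whichever arm is hardest to disperse. Even while slowing growth, xylitol can strengthen a biofilm, probably through the lectin GbpC linking cells to existing glucans. A duration chosen on untreated chips can leave large aggregates, each forming a single colony, and so exaggerate killing. This counting bias is inferred and the evidence for toughening comes from one strain background, so we will measure aggregation ourselves.

1. Pilot chips from all four arms will receive 4, 8, 12 or 16 bursts of 10 seconds, with 10-second rests, in an ice-cold cup horn.
2. We will examine at least three brightfield images per suspension. The aggregated fraction is the area of objects larger than a pair divided by total cell area. Thick clumps will also be noted, since area understates them.
3. We will adopt, for every arm, the fewest bursts that disperse the most resistant arm.
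4. We will verify that aggregation is similarly low throughout and that the added bursts have not lowered untreated counts.

Log reductions will be interpreted only after these checks pass.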